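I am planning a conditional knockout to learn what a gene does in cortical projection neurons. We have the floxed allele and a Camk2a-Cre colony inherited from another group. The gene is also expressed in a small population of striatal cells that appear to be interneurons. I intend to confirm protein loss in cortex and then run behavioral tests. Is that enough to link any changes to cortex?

Treat those striatal cells as targeted until you show otherwise. The BAC Camk2a-iCre line reaches around four in five cholinergic interneurons, enough to remove most striatal expression of a gene largely confined to them.

First, find out exactly which line you inherited. That estimate rests on little evidence, and other Camk2a lines need their own measurement.

Next, breed your driver to a reporter and determine the proportion of choline acetyltransferase (ChAT) cells labeled, r. Adult CaMKIIα staining cannot substitute, because past Cre activity leaves a lasting deletion. In controls, determine what proportion of cells containing your protein are ChAT-positive, f, and how many ChAT cells contain it.

Provided other expressing cells escape and the protein turns over, knockouts should retain about 1 − f × r of the control count. Test this in matched littermate sections, as loci differ in efficiency. Count ChAT neurons too, since unchanged density indicates that they survived.

If both regions lose protein, behavior alone cannot identify the source. Inject viral Cre into the cortex of floxed mice and see whether the phenotype recurs.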